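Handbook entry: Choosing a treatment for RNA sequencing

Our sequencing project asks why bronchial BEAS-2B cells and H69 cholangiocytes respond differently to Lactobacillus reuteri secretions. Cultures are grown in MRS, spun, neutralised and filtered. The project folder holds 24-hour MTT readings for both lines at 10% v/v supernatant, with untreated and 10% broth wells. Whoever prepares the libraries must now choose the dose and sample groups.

1. Hold off on sequencing at 10%. MRS itself can halve the BEAS-2B signal near 3% within a day, whereas H69 needs roughly tenfold more. You could end up sequencing broth injury, which no matched control can undo.

2. Titrate sterile, pH-matched MRS and supernatant on both lines, halving from 4% to 0.0625%. Extend H69 towards 40%. Use the planned medium, density and duration, because these rough tolerances rest on limited evidence and may shift with conditions.

3. Calculate viability as 100 × (treated − blank)/(untreated − blank). Referring to untreated cells keeps broth damage visible.

4. Find each line's highest broth dose that preserves about 90% viability. The lower of these ceilings governs the comparison, and for BEAS-2B it may be well under 1%.

5. Within that limit, divide supernatant viability by broth viability. With a healthy denominator, this estimates the bacterial contribution and shows whether the lines still differ.

6. Sequence untreated, broth and supernatant groups at one dose both lines tolerate, so that unequal broth injury does not drive the gene lists.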